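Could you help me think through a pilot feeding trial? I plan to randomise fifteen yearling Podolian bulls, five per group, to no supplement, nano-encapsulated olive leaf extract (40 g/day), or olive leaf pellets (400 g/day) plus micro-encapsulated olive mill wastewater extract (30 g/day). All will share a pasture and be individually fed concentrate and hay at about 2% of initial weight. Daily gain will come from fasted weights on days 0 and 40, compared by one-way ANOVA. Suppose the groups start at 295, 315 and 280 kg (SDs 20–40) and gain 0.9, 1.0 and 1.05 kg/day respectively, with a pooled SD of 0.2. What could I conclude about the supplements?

The first step is to compare the differences with their uncertainty. With five bulls per group and a pooled SD of 0.2 kg/day, the standard error of a difference is about 0.13 kg/day. The ANOVA gives F(2,12) of about 0.73 and p of about 0.5. Relative to controls, the leaf extract adds 0.10 kg/day, with an unadjusted 95% interval of about −0.18 to 0.38, and the combination adds 0.15, with an interval of about −0.13 to 0.43.

The combination group starts lightest, so compensatory growth might flatter it. However, compensation follows earlier feed restriction, and nothing suggests that these randomised bulls had different histories. That group is only 15 kg below the controls, and the heaviest group also outgains them. Explaining the whole difference would require an extra 0.1 kg/day for every 10 kg less starting weight, an implausibly steep relationship for similarly reared yearlings.

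The pellets also supply feed that the controls do not receive. An extra 400 g is about 7% of a ration near 6 kg and might support roughly 0.05 kg/day of gain, or less if it displaces grazing. That would matter when attributing a confirmed benefit to olive polyphenols, but it is well within the present uncertainty.

The trial would therefore show no detectable effect of either supplement on gain over 40 days, while remaining compatible with both a modest penalty and a worthwhile benefit. It could not rank the supplements or separate the contributions of pellets, wastewater extract and encapsulation. Its value lies in establishing feasibility and guiding a larger trial: detecting 0.15 kg/day with 80% power at this SD would take roughly 30 bulls per group, preferably blocked by starting weight and fed energy-matched rations for longer.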